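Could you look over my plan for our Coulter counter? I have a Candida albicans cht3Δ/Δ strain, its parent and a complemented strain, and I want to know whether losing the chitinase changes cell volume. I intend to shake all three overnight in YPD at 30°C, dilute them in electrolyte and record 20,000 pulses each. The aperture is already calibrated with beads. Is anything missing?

Change how you grow them. In YPD broth, this mutant's daughters stay attached, and a whole chain gives one pulse, which you would read as a giant cell. Overnight growth does not cure that, and sonication may leave the septa joined. The defect depends on growth conditions, so you can avoid it on a poor solid medium.

Streak all three strains on Winge agar (0.3% yeast extract, 0.2% glucose and 2% agar, w/v). Grow them for 24 hours at 30°C, restreak on fresh plates, and allow another 14 hours at 30°C. Collect the cells directly, wash them and resuspend in PBS. Do not pass them through broth, including liquid Winge, which can induce filaments.

Support for this preparation is limited and qualitative, so inspect a few hundred particles per strain and divide cell bodies by particles. The three ratios should be similar, with mostly singles and budding pairs. If chains remain, size individual cells under the microscope. Report your volumes as those of 14-hour Winge plate cultures, since broth values may differ.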